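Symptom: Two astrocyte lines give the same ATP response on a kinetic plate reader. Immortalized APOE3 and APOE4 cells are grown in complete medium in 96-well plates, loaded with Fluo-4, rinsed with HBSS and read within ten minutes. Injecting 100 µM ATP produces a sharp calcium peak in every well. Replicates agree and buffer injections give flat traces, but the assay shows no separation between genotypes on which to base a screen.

Likely cause: The HBSS rinse removes serum. Within 2-5 minutes, this can more than double APOE3 peaks, bringing them level with APOE4 peaks, which hardly move.

Remedy: Include 10% fetal bovine serum from a single lot in the rinse, the wells and the ATP injector. Rest loaded cells in that solution for 20-30 minutes before reading. Evidence for this effect is limited to one pair of lines, so confirm it on your plate. Give separate wells five minutes in plain HBSS, and look for a rise confined to APOE3.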